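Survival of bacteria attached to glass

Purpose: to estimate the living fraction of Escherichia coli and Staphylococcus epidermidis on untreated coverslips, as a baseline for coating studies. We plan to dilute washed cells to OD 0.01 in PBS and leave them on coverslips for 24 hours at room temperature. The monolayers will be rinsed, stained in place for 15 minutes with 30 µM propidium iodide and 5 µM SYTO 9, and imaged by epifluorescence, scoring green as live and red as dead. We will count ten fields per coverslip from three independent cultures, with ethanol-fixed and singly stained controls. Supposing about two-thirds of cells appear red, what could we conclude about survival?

Let's follow one bacterium. It is washed, settles onto glass and spends a day in PBS without food. Both species generally tolerate that, so we would expect a slowed metabolism more than wholesale death. Meanwhile, it becomes surrounded by a thin matrix containing extracellular DNA, released by neighbours or a few lysed cells. Rinsing removes loose cells but leaves much of this adhesive coat.

Now the dyes arrive. SYTO 9 enters the cell, while an intact membrane keeps propidium iodide out. But propidium iodide can bind the DNA just outside, where it is in sixfold excess and can displace or quench SYTO 9. Our living cell may now have a green interior inside a red shell, which epifluorescence merges into one red object. In E. coli, the outer membrane can also limit SYTO 9 entry, weakening the green further.

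Could that be large enough to matter? It needs only a thin coat on each cell, and we have selected attached cells and stained them with their matrix in place, so it could account for much of the red count. Our controls would miss it, since ethanol-fixed cells only show that dead cells turn red, and single stains do not tell us which side of the membrane the dye is on. Starvation or brief drying during rinsing could cause real damage, but should affect a minority if the coverslips stay wet.

We therefore could not conclude that only a third survived. Survival is probably substantially higher, and this stain alone cannot say by how much. We should look for green cores inside red rims by confocal microscopy, compare DNase-treated coverslips, and gently sonicate cells off for restaining and plating against total counts. A fall in the red fraction with good colony recovery would confirm the artefact, which needs resolving before we compare coatings that may retain DNA differently.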